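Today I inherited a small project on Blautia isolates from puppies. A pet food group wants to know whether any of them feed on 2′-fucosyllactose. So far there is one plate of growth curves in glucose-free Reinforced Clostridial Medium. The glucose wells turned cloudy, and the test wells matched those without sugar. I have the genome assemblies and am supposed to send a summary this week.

I cannot call these negative yet, however good the glucose wells look. This broth can hide use that appears in yeast-Casitone medium. That is known from clostridia, so Blautia needs its own test. I will run both media for 48 hours with matched controls and measure the remaining sugar by thin-layer chromatography. Disappearance plus extra growth or acid in either means use. Before trying further media, I will check whether any GH95 fucosidase is predicted to be secreted and whether a fucosyllactose transporter is encoded. Without either, the gene gives me little reason to blame the broth.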